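To find the area of the hidden surfaces between oil and water in a microemulsion, chemists scatter neutrons from it and fit a model with one smeared boundary. Sugar surfactants can yield convincing fits with suspiciously large areas, probably because their bulky heads contribute scattering that the model must assign to something else.

The difficulty is a general one: a calculation can pay for a bad assumption only with the quantities left open.

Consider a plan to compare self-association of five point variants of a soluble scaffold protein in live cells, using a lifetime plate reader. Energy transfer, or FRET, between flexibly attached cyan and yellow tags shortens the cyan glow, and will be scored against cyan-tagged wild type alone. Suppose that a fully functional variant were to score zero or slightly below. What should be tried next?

That score rests on a baseline carried over from a different sample, and any misfit has nowhere to go but the result. The wild-type lifetime is the assumed boundary, and the score is the distorted area. A variant that naturally glows longer could undergo substantial transfer and still be dismissed as solitary.

In a GFP-tagged receptor, one faraway substitution can shift the unquenched lifetime as much as transfer does, with no evident functional defect. This is unexplained, and only a suspicion for a cyan-tagged scaffold. Fortunately, testing it needs no new model. Repeat the plate with cyan-only wells for every variant, including those that look unremarkable. A shifted baseline should stand out beyond replicate scatter. Then rescore each variant as one minus the ratio of its own amplitude-weighted lifetimes with and without the yellow partner.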